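Selecting time points is meant to make recordings of the brain's grid cells manageable enough to compare with simulations. Keep the busiest moments, and the recordings show the clearer doughnut-shaped activity pattern. Pick at random, and simulations without rhythms gain the advantage, probably because their busiest moments are mostly noise.

Now consider flies living in sealed microplates that are changed weekly. One strain lives normally while another dies early, probably through accidents with condensed water, and you seem to have found a difference in ageing. In both cases, identical treatment happens to suit one contestant.

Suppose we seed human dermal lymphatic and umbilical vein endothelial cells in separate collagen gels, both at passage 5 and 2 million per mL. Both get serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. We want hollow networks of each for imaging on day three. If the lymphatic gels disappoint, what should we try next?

Again we have unlike subjects under one rule, and whichever it suits less will be underrated. The cell types are our fly strains, and the medium is our weekly schedule. It was developed for blood endothelium, so we might discard perfectly capable lymphatic cells.

Analogy can't tell you what to change, so here is what's known, mainly from one laboratory's images. On those five factors, dermal lymphatic cells mostly form cords that appear to fall apart, possibly through excess contraction and regression signalling.

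Keep your cells and factors, and set up fresh gels. As soon as they polymerize, feed with medium that also contains 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. Renew everything at 48 hours. Expect branched, open tubes by 72 hours, and confirm the lumens in confocal cross-sections.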